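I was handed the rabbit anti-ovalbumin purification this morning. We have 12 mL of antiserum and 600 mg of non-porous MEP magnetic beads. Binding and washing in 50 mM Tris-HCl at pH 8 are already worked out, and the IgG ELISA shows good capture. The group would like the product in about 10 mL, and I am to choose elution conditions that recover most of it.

Most people would reach for the column buffer, 50 mM acetate at pH 4, and acidify further if it disappointed. I doubt that would rescue this. Even at 20 mg/mL beads, such weak acetate can leave over four fifths bound, and a lower pH may gain nothing. I need stronger acetate, so I'll start with 0.5 M at pH 4.

The volume worries me too. Using 10 mL puts the beads at 60 mg/mL. Estimating the released fraction as 1/(1 + Kc), with bead concentration c and K near 0.017 mL/mg, I get only half. With 30 mL I get three quarters. I'll ask for 30 mL, mix for ten minutes, and repeat if they can tolerate the dilution.

This hasn't worked equally well in every lab, so first I'll screen 0.05–1 M acetate at my real loading and bead concentration. I'll divide eluted IgG by feed IgG less unbound and wash IgG. Stronger buffer also brings off more contaminants, so I'll check albumin by SDS-PAGE and keep the lowest adequate strength.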